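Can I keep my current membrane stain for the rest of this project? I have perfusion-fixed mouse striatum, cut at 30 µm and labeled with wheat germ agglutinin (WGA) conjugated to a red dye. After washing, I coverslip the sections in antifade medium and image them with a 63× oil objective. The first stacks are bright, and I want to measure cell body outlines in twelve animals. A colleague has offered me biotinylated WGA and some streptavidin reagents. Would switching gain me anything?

Keep your fluorescent WGA. It suits this job.

There is a case in which I would switch, namely protein-retention expansion microscopy. There, Acryloyl-X links proteins to a gel through their amines before the tissue is digested. WGA has few lysines, and much of it apparently fails to attach and washes out, however bright it was. The remedy is to use biotinylated WGA, bind acrylamide-modified streptavidin before gelation, and add a biotin-coupled fluorophore after digestion. Even there, experience varies among labs, so anyone expanding tissue should check it beside a direct stain.

Your sections go from the wash straight under a coverslip. Nothing has to join a gel or survive a protease, and there is no swelling to dilute the dye. The brightness you see is the brightness you have to work with. Extra layers would add time and could introduce background from endogenous biotin.

I would proceed as follows.

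1. Keep fixation, section thickness and any permeabilization the same for all animals.
2. Stain with the concentration and incubation time that gave your good stacks, protecting the sections from light.
3. Wash thoroughly and mount in the same antifade medium, taking care not to compress the tissue.
4. Include a section without WGA to show the autofluorescence in your red channel.
5. Set laser power and gain on a stained, mounted section so that outlines are clear without saturating. Use those settings throughout, with no correction for retention or dilution.
6. Inspect a full stack to confirm that the center is labeled. If it is dim, stain longer or cut thinner sections for the whole series.
7. Measure cell bodies with clear boundaries using one consistent rule, and summarize the measurements by animal.

Your existing images are a sound guide to the exposures you will need.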